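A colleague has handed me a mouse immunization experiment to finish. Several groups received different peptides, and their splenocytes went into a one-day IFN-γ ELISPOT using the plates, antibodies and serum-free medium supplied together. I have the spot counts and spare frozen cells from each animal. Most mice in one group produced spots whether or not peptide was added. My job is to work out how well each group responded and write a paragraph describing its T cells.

My first impulse is to call that group persistently activated. But a no-peptide well still contains medium, and serum-free formulations can include albumin and other proteins. One immunogen may prime cells that react to an ingredient while the others don't. That could affect a single group, or part of one, even with a vaccine prepared without serum.

Simply subtracting won't settle it. If the same cells respond to medium and peptide, I would subtract real responders, and there is no general correction factor. I need to see the same cells in two media.

First, I'll prepare base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin. I'll leave out serum, albumin and serum substitutes, which mouse splenocytes can do without for a 24-hour assay.

Next, I'll thaw cells from all groups and divide each animal's sample between RPMI and the original medium. Comparing thawed cells against the old plate would confuse medium with freezing. On the RPMI side, I'll use RPMI for resuspension, peptide dilution and filling wells.

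Then I'll plate 400,000 cells per well with no peptide, irrelevant peptide or matching peptide in both media, using peptides at 20 µg/mL and stopping within 24 hours.

Finally, I'll tabulate background and specific response, meaning matching-peptide spots minus no-peptide spots, for each mouse and medium.

If background recurs in the supplied medium but collapses in RPMI while the specific response holds, I'll call it medium-dependent and use RPMI throughout. Losing both sends me to viability and a positive control. Background that survives in both makes activation in vivo more credible without proving it.

Evidence for this artifact is limited and no ingredient has been identified, so my own comparison must decide. Meanwhile, my paragraph will give counts without describing the cells' state at harvest.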